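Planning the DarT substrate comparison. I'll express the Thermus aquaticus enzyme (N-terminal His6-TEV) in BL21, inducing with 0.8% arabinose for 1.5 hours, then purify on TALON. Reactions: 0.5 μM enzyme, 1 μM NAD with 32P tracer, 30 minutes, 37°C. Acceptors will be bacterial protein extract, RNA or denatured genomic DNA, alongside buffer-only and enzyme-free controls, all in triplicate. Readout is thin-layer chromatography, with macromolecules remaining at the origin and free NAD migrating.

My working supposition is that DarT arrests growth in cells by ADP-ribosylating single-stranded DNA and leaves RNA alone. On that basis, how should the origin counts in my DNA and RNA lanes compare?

Origin counts report any label that fails to migrate, so the comparison depends on what else differs between lanes. Enzyme self-modification, or labelling of DNA carried through purification, should contribute similarly to both and will appear in the enzyme-plus-buffer control. Trapping of free NAD need not cancel, because viscous genomic DNA may retain more than RNA does. However, an enzyme-free control for each acceptor measures this, and it should be small beside real transfer.

A difference that neither control removes is genomic DNA contaminating the RNA. With only 1 μM NAD and plentiful enzyme, a little accessible DNA could give a visible signal. To erase the contrast, though, it would have to accept nearly as much label as the deliberately denatured DNA, which is unlikely for a clean RNA preparation whose residual DNA is scarce and largely double-stranded. DNase pretreatment would identify any unexpected signal of this kind.

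The His6-TEV tag could also impair folding or obstruct the active site, making the purified enzyme unlike the cellular one. Yet a short, flexible terminal extension is usually tolerated, and the same preparation serves both lanes. At 0.5 μM enzyme, just two turnovers in 30 minutes would consume all the NAD, so even a substantial loss of activity would leave detectable labelling. Almost complete inactivation would be needed, and nothing here suggests it.

On the stated supposition, the denatured DNA lanes should show much higher origin counts than the RNA lanes at comparable nucleic acid loading, with a corresponding fall in free NAD. RNA should stay at or near the buffer-only and enzyme-free backgrounds. Because the DNA reaction may exhaust its NAD or acceptor sites, the difference will demonstrate selectivity without giving a ratio of catalytic rates.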